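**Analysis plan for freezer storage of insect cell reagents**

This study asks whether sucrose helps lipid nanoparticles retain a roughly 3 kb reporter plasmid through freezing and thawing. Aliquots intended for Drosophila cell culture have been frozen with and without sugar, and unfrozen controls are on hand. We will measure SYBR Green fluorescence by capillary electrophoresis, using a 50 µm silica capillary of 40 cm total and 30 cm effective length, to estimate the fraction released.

**Separation.** All leakage measurements will use a dynamic neutral coating to suppress electroosmotic flow, and reversed polarity at −10 kV with 0.6 psi forward pressure. This choice matters most. With the positive voltage and bare silica suitable for mRNA, released plasmid would lie beneath the stained particle peak, and damaged samples could appear intact. In 25 mM Tris, pH 8.0, containing 1:10,000 dye, we expect released DNA near 2–3 minutes and particles near 4–7.5 minutes.

**Verification.** Experience with this separation covers few formulations. We will therefore require proportional growth of the first peak on adding plasmid, and assess recovery, linearity and detection limits with and without sucrose. Ten minutes in propanol at room temperature, before staining, should move particle signal into that peak. We will titrate from 10% to 50% to find the plateau.

**Calculation.** Percent free equals 100 times the intact aliquot's early-peak concentration divided by the disrupted aliquot's, each dilution-corrected and calibrated in its own matrix. Area fractions would inflate leakage because particles shield their DNA. Results may include external DNA–lipid complexes.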